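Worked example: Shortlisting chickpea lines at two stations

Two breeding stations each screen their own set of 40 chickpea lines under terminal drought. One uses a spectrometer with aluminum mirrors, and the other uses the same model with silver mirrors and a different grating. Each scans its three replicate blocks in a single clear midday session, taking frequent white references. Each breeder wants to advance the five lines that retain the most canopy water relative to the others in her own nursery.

An ordinary ranking within each nursery answers this question. Differences in optics become a concern when absolute values from one spectrometer are set against those from another, since an offset at 970 nm can persist after white referencing. Asking which station was drier would therefore require simultaneous measurements of common canopies. Here, however, every line competes only with lines read by the same instrument in the same session. Any offset is shared by all the competitors and leaves their order intact, so no cross-calibration is required.

Each breeder computes NWI-3 = (R970 − R880)/(R970 + R880) for every plot and fits a model containing line and block. She sorts the adjusted line means from most negative to least negative and takes the first five, as lower values signify more water in the canopy. The standard error of a difference tells her how firmly the fifth line is separated from the sixth. Where the two are close, yield and maturity are sensible grounds for choosing between them.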